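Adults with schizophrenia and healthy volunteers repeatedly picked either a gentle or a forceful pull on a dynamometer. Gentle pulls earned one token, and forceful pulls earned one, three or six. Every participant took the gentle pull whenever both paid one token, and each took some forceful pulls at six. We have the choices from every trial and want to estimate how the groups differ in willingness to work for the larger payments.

Suppose a fraction p of a group always chooses hard, while the remainder do so at rate f. The observed mean is then p + (1 − p)f. A larger p among patients can thus create an apparent excess at low reward and mask a deficit at high reward, which calls for counts by group and fits with and without those people. Evidence for that imbalance is mixed, so determine p in your own data.

Here everyone pulled gently at equal pay. Hence p = 0 in both groups, and the mean reduces to f. Compare the larger payments using the ordinary mixed logistic regression on everyone.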